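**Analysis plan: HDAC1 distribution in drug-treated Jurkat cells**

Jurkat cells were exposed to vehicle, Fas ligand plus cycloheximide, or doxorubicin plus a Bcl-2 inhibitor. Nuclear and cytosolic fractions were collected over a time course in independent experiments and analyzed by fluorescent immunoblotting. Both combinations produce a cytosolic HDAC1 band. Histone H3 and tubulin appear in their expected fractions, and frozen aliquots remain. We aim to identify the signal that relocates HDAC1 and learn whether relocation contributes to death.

A cytosolic band arises whenever a protein fails to pellet with the nuclei. It may have been selectively exported, released with other proteins during death, or lost from fragile nuclei during lysis. Histone H3 can stay bound to chromatin in all three cases, so clean fraction markers do not demonstrate regulation. Neither would loss of the band with a death inhibitor.

1. We will choose a nuclear comparator of similar size and extractability. HDAC2 is the obvious paralog, but it shares complexes with HDAC1 and may share its regulation. We will therefore use an unrelated soluble nuclear protein.

2. We will probe both proteins in the same aliquots for every treatment and time, including times before membrane rupture. This is the decisive step, because selectivity under one combination says nothing about the other.

3. We will subtract background from bands within the linear range, correct for the proportion of each fraction loaded, and calculate cytosolic signal divided by cytosolic plus nuclear signal. Changes will be judged against variation among vehicle replicates. Imaging both endogenous proteins in fixed cells will check that movement preceded lysis.

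4. We will classify each combination separately. Movement of HDAC1 alone will count as selective relative to the comparator, and movement of both as not specific to HDAC1. Samples lacking a usable comparator will be marked as untested. Any claim of leakage will require an inert nuclear reporter.

5. For selective combinations, we will test the ingredients singly, then challenge the suggested pathway with inhibitors and knockouts. We will propose a common mechanism only if both combinations are selective and depend on the same pathway.

6. We will assess function under both combinations by depleting HDAC1, measuring death, and attempting rescue with a cytoplasm-restricted mutant. A protein can contribute to death even when its release is nonspecific.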